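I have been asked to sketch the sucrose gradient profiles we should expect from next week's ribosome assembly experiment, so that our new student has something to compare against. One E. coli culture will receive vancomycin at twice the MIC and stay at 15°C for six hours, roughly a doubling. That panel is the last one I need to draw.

Copying the untreated trace is tempting, since the target is peptidoglycan. However, this exposure can add a particle near 40S, perhaps through lysis. I will draw 30S, 50S and 70S with an extra feature midway between the subunits. The evidence is thin, so I will leave its height open until we run ours.

My caption will warn that authentic 50S precursors share that position. To claim one, the student must show that it labels within minutes, contains immature rRNA and assembly factors, and becomes mature ribosomes once the drug is removed.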